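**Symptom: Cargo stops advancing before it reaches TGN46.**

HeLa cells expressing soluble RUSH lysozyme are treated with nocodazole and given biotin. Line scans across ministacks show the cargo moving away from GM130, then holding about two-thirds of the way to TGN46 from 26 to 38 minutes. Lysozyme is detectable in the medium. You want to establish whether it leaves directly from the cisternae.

**Likely cause:** Continuing ER export probably maintains a cis pool while older cargo collects in the TGN. The two blur into an intermediate peak, which scanning more stacks cannot correct.

**Action:**

1. Above all, chase for 60 minutes or longer, until the ER is empty but Golgi signal is still measurable. Even with cycloheximide, the existing pool must drain.
2. Stain for galactosyltransferase and see whether cargo overtakes it. Broad profiles suggest mixed pools.
3. Perform immunogold EM during the stall. Orient more than 15 stacks using GM130, and score the percentage of gold in each cisterna and the tubulovesicular TGN. Look for peaks at both ends.
4. Add a furin site that gives a clear size shift, and blot lysate and medium over time. Mostly intact cellular protein with exclusively cleaved secreted protein supports passage, although furin also acts beyond the Golgi.

**Decision:** Accept TGN passage when imaging, EM and cleavage agree. Until then, call it likely but untested. Results vary among laboratories, so verify this explanation for your construct.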